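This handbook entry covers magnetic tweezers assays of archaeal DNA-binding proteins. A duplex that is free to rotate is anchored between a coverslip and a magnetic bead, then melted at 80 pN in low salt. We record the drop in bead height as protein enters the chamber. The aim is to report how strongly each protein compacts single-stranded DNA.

The bead can drop because protein couples the slack, still attached complement to the loaded strand, halving that strand's tension.

1. Calculate x(80) − x(40), where x is bare single-stranded extension per nucleotide at that force in your buffer. Load sharing alone can produce this much shortening, about 0.05 nm/nt.
2. Compare your drop, because a match favors coupling. Smaller drops could reflect partial coupling.
3. Repeat with the complement digested away, matching force, buffer and occupancy. Report compaction only from this tether, because it has no partner strand to share tension.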